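Fat explants are used to measure how the hormone angiotensin II regulates a fat-processing enzyme. Rat abdominal fat collected from fed animals six hours after lights-on responds, but fat from fasted animals appears indifferent in identical dishes, probably because a relay protein has dwindled. Tissue can remember its supply conditions well after leaving them.

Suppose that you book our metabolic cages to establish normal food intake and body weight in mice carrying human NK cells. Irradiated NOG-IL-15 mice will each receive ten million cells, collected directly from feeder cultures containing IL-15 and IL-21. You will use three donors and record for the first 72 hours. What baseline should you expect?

This plan also measures living material immediately after a change of surroundings, while the old influence persists. The culture flask stands where the donor rat stood, although here the concern is too much activity. The transferred cells may still be activated, and mice can lose weight at 24–48 hours, probably because of interferon-gamma. Expect a possible dip, usually temporary and uneven across donors, which you could mistake for the normal cost of carrying NK cells.

For a steadier baseline, rest the cells without cytokines for their final two to four days. For a day 14 injection, wash on day 12 and omit IL-15 as well as IL-21. This can prevent the dip while maintaining engraftment. Use 0.9 Gy four days before transfer, since higher doses can themselves reduce weight in this strain. Reports from different laboratories are inconsistent, so before booking a full run, check that each donor's recipients hold their weight as well as irradiation-only controls do.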